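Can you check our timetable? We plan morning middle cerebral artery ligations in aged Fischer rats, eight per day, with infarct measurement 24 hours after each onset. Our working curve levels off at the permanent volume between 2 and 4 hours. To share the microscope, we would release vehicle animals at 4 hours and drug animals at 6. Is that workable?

You are treating two delays as interchangeable by extending a plateau. A flat stretch shows that intervening has ceased to help, but says nothing about harm from intervening later still. If later reflow injures, only your drug animals will pay, and a useful compound could look inert or toxic.

Spontaneously hypertensive rats can show just this pattern, matching the permanent volume with release at 2 to 4 hours but exceeding it by about half at 6. Results are inconsistent between laboratories, and Fischer rats may differ, so check by piloting 6-hour release against permanent occlusion.

Stagger the ligations so that drug and vehicle animals have the same occlusion time, randomize their order, and book the microscope around those releases. If that will not fit, operate on fewer rats each day.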